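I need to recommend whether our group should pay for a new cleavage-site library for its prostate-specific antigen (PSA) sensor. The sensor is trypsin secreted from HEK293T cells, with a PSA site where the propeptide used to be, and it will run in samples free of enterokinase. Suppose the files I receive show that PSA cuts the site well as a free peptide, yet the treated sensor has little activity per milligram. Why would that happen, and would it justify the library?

The peptide result would tell me that PSA can cut this sequence, so I should look at its surroundings. Using a new site in place of trypsinogen's acidic propeptide can sharply depress activity after activation. That difference comes from what lies upstream of the site, but its mechanism is unknown. Perhaps the segment helps folding and presents the site, or perhaps it only supplies distance. I can't call this misfolding in my recommendation.

A library in the same scaffold could make more good sites look bad. One rebuild is cheaper: signal peptide, intact native propeptide, our present site, then mature trypsin beginning at its isoleucine. This can raise activity per milligram about fourfold, though that is known for only one PSA site. Enterokinase would also trigger it, which doesn't matter in our samples.

I'd match the C-terminal tags, compare secretion by blot, and incubate equal amounts at 37°C with and without 10 μg/mL PSA. I'd check cleavage and Vmax at four hours and onward to 24. My recommendation is to hold the purchase until that comparison is done.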